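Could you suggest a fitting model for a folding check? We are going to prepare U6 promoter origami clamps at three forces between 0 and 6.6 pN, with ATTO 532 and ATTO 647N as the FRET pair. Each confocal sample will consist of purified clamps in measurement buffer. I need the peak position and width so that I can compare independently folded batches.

Use one Gaussian per histogram. These clamps need more elaborate treatment when TBP is added, alone or with partner factors, because extra density then appears at efficiencies of about 0.4–0.5. That takes protein and origami together. Your samples contain only clamps and buffer, and across your force range they give a single low-FRET population.

Select bursts carrying both active dyes, and apply your normal background, leakage, direct-excitation and detection corrections. Keep the burst thresholds and binning the same throughout, since photon counts affect the width you want to compare. For each replicate, fit A exp[−(E − μ)²/(2σ²)], where E is the efficiency, A the height, μ the centre and σ the standard deviation. Look over the residuals as you would for any fit.

A middle component would have no population to describe here, and could take counts from the tail of your real peak, making it seem narrower. Tabulate μ and σ from the single-Gaussian fits, with replicate errors, and compare the batches at matching forces.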